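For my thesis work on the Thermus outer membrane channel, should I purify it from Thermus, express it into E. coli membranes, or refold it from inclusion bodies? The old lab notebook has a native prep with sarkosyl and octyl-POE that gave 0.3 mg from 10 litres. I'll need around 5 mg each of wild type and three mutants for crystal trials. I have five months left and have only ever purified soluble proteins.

I'd refold from inclusion bodies, with a small E. coli membrane trial alongside as insurance. At the notebook's yield, 20 mg would take nearly 700 litres of Thermus, and you would still have to make the mutant strains. Refolding is closest to the work you know and often gives several milligrams per litre, though success depends on the protein.

1. Order all four genes now, codon optimised, His-tagged and without the signal peptide. Also order wild type with a PelB signal followed by the tag, leaving the C terminus untouched.
2. Express the signal-free wild type in BL21(DE3) with 1 mM IPTG for four hours at 37 °C. Wash the inclusion bodies with 1% Triton X-100, then plain buffer, and dissolve at 10 mg/mL in 8 M urea, or 6 M guanidine if necessary.
3. Dilute 20-fold into 20 mM Tris, pH 8, 150 mM NaCl containing 0.5% LDAO, 1% octyl-POE or 0.5% DDM. Try each overnight at room temperature and 37 °C, and include 50 °C for DDM.
4. Look for a shift between boiled and unheated samples and a symmetrical size exclusion peak. Thermus barrels can resist boiling, so include the urea stock as an unfolded control. Compare with native protein if any survives, ideally by channel recording too.
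5. Scale up the winner, capture it on nickel, and gel filter into 0.5% C8E4 or 0.1% LDAO. Start crystal trials at about 10 mg/mL while you make the mutants.

For the membrane trial, use C43(DE3) with 0.1 mM IPTG overnight at 20 °C and extract total membranes directly with 1% LDAO or 5% Elugent. Only borrow the notebook's sarkosyl step after blotting small extractions with and without it, because it can sometimes leave a porin made in E. coli insoluble even when it works in the native host. If you plan to remove the tag, check cleavage in your detergent, since some, such as SB3-14, can inactivate TEV protease. Heating the extract to 65 °C may remove many host proteins, but test an aliquot first. This route is better if refolding fails and it yields around 0.5 mg per litre or more.

Choose by week six, to leave three months for crystals. If neither works, fall back on native protein and narrow the project to wild type.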